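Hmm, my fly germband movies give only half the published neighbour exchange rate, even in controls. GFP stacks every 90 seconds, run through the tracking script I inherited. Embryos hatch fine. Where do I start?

Start by scoring one control movie by hand and comparing it with the script's output. With healthy embryos, my best bet is that the analysis is missing exchanges or calculating the rate differently from the paper. Follow 30 to 50 ventrolateral cells through about 15 minutes of fast extension, marking each junction that disappears and each new contact.

If the script finds the same events, check the arithmetic and definitions. An inherited script may have its frame interval hard-coded, so confirm that it uses 90 seconds. A factor of two can also come from counting each exchange once when the paper counts neighbours lost per cell, since each lost junction belongs to two cells. Check whether rosettes are included, and match the region and time window, because averaging in the slow phase after the first half hour or so lowers the rate.

If you find more events than the script, overlay its outlines and cell identities on the movie and inspect the misses. Ninety seconds is coarse for this tissue, where 15 to 30 seconds is common, and cells can move far enough to break tracks. Look also for filters expressed in frames. Requiring a new contact to last five frames means 75 seconds at a 15 second interval, but seven and a half minutes at yours. Make sure cells dropped from tracking also leave the denominator.

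To test sampling directly, record two or three controls every 15 to 30 seconds, using a shallow stack around the adherens junctions to limit bleaching. Analyse each at full rate and again thinned to 90 seconds, adjusting the time settings accordingly. If thinning halves the rate, image faster from now on. Your old movies may still be usable with manual scoring.

Should the rate remain low after all that, measure the temperature at the sample and the speed of germband extension. A cool stage or a compressed embryo can slow intercalation without preventing hatching.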